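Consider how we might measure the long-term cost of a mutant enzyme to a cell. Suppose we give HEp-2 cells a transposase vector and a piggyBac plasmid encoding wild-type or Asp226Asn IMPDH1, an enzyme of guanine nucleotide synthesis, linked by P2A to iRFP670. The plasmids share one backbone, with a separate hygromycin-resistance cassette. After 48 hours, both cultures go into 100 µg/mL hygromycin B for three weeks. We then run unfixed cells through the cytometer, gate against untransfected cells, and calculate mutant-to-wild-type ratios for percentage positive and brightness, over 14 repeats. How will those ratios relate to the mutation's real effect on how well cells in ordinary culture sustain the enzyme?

The obvious reading is that ratios below one mean the mutant is harder to sustain. Because P2A yields enzyme and reporter from the same transcript, fluorescence tells us how much enzyme a cell is making. If the mutant slows division or kills cells, high expressers lose ground, and we see fewer and dimmer positives. If it is harmless, both ratios stay near one.

What could undo this is the hygromycin, since cells in ordinary culture do not live with a translation inhibitor. We might wonder whether the drug aggravates the mutant's cost. For that to mislead us, resistant cells would need to remain appreciably stressed, in a way that singles out the mutant. But the resistance enzyme inactivates the drug, the dose is modest, and both cultures carry the same cassette. We have little reason to expect such an interaction.

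Selection might instead hide the cost by forcing cells to keep the construct. However, it demands only resistance, which comes from a separate cassette. Integrations vary widely in copy number and expression, so cells making little or no IMPDH1 can survive the drug and outgrow burdened neighbours. Three weeks allows roughly 15 to 20 doublings, over which a 10% disadvantage per generation would reduce a population's relative abundance about five- to eightfold. Brightness can register that shift even when the percentage positive remains high. Fourteen repeats then average out much of the variation between transfections.

The obvious reading therefore holds. We can expect the ratios to give a fair comparative measure of how well cells sustain the two enzymes, summing the effects of death and slower growth over those three weeks. Values near one indicate little added cost, and consistently lower values indicate a real cost of the mutation.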